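A plasma analyst would naturally assume that an unopened tube at −80 °C stays as it was. Over many months, however, apolipoprotein F leaves the LDL particles that carried it and turns up in a separate fraction. Whenever components remain free to change, waiting can replace the original form with a later one, cold notwithstanding.

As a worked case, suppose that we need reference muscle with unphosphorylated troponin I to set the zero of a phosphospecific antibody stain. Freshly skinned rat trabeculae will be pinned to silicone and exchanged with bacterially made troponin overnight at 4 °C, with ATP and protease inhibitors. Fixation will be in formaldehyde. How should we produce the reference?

The recombinant protein, like the bound apolipoprotein, is trusted to survive a cold interval unaltered. Here the change is probably enzymatic, with kinases retained in the muscle transferring phosphate from ATP to the newcomer. Counting residual native protein, troponin I can carry around 0.9 mol Pi/mol by morning. Subtracting this tissue's signal as background would make other specimens read too low.

Shorter storage protects plasma, but shorter exchange would leave more phosphorylated native troponin. Instead, complete the exchange and then strip the phosphate. Use three rigor washes to clear ATP and three in EGTA-free buffer with 1 mM MnCl₂. Add lambda phosphatase at 3,000 units/mL for an hour at room temperature, wash, and fix at once. Accept the reference only if unfixed companion trabeculae read below 0.1 mol Pi/mol by Phos-tag blot.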